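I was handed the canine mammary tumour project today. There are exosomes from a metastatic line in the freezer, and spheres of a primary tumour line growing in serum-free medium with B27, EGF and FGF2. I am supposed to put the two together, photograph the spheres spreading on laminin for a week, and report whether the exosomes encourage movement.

What would I conclude if nothing changed? Very little, because these spheres make their own exosomes and sit in strong growth factors. They may have no room to respond. I should therefore lower their supply and try replacing it on the very first plate.

I'll titrate GW4869 around 10–20 µM, looking for a dose that leaves them viable all week while reducing vesicles per cell. The supporting evidence is narrow and comes from glioma cultures, so I need both checks in dog cells.

Then I'll cross vehicle or inhibitor with plain liposomes or donor exosomes, matching DMSO. Exosomes go in at 10 µg/mL of protein at plating and every 48 hours, and the drug stays throughout. I'll normalise areas to day zero.

My main comparison is exosomes against liposomes among inhibited spheres. I'll also test, over independent runs, whether that gain exceeds the gain in vehicle. If only inhibited spheres respond, I can say the exosomes support movement when supply is short. Calling that special to the metastatic line would require comparing an equal dose of the recipients' own exosomes.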